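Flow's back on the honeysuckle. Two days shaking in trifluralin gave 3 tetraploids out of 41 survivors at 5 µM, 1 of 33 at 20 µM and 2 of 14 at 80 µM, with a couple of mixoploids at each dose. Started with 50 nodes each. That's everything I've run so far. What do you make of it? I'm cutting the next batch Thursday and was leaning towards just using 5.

You have tetraploids, but can't yet credit the trifluralin. Per starting node you got 6%, 2% and 4%, with no rise with dose. Shaking with solvent alone can sometimes give a few percent, plus mixoploids, possibly through stress. Only a control will show whether your honeysuckle does this. Survival was 82%, 66% and 28%, so the higher doses cost you material with no visible gain.

If you just need more tetraploids, whatever the cause, repeat the two days at 5 µM and allow about 20 to 25 nodes for each, though that rate is rough. To improve the method, split Thursday's batch between two and four days at 5 µM, since longer exposure may catch more cells dividing, though it can also kill more. Give each duration a matched solvent-only control, aiming for 60 nodes per group. Run flow on the controls too, plus some untreated stock to check for existing mixoploidy, and credit the drug only if it clearly beats its control. If neither duration does, try 5 µM in solid medium for six to ten weeks. If the buds are slow to break, try five to seven days on multiplication medium before treating a later batch.

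Keep the mixoploids. Cut them into single nodes, take them through two or three subcultures and test the new shoots, starting with plants that had the largest tetraploid peak. Some may give you solid tetraploids.

Meanwhile, start multiplying the six you have, and retest new leaves after a couple of subcultures alongside the untreated parent, because an early tetraploid reading can hide a chimera.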